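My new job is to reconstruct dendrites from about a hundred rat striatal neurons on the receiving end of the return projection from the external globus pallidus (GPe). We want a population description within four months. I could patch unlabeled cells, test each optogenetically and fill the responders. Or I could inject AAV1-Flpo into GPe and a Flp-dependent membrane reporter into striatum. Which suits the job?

The second option selects cells by transport between areas that innervate each other. In any such arrangement it's tempting to apportion the label by axon numbers, but delivery also depends on uptake and transfer, which I can't read from a wiring diagram.

AAV1 does move retrogradely, and striatum projects massively to GPe. If I assumed that this must swamp everything, I might spend months patching when a usable label was available. In fact, 7 × 10^12 vg/mL in rat GPe seems able to mark chiefly recipients. The reason is unknown and reports are mixed.

I'll take the viral option, adding the reporter a week later and waiting over two weeks, but verify direction before reconstructing anything. GPe boutons prefer matrix to striosomes about five to one, while GPe-projecting somata show no preference. I'll prepare separate rats with labeled GPe axons or 5% FluoroGold in GPe, stain for mu-opioid receptor, and count equal, adjacent areas of each compartment. If reporter cells depart strongly from FluoroGold toward the bouton pattern, I'll reconstruct them as putative recipients.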